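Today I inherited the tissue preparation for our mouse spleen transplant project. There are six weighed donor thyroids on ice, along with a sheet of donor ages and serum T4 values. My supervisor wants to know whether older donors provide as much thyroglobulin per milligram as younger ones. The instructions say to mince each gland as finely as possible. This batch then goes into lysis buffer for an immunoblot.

I would question that mincing if these pieces were being implanted. Very fine thyroid fragments can vanish in the spleen, where blood supply returns in a couple of days, so I would use 0.7 mm through a 20G needle and check survival myself, given the mixed results elsewhere. But this batch is being lysed, and no follicle has to survive. Fine cutting simply helps extraction. I will mince on ice as written, transfer everything including the released fluid, homogenize with protease inhibitors, and compare thyroglobulin per milligram of starting tissue.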